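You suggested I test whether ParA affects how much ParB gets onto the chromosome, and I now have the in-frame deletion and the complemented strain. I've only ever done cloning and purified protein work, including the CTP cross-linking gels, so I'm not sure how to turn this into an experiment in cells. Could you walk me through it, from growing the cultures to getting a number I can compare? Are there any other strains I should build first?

I'd use ChIP-qPCR, which measures chromosome association directly. Your gate cross-link reports only whether the clamp is currently closed. In B. subtilis cells, wild-type ParB gives barely any dimer despite loading normally, probably because CTP hydrolysis reopens the gate. Blocking hydrolysis restores the dimer, but those clamps also close off DNA, so neither version measures loading. Other species may differ.

With a good ParB antibody, your wild-type, deletion and complemented strains are ready to use. Otherwise, tag parB at its native locus in all three and check growth, bearing in mind that tags can reduce enrichment. Also get a strain lacking parS as your baseline, if viable, or use ParB that cannot bind parS.

1. Dilute overnight cultures at least 100-fold and grow to an OD600 of about 0.3, with any inducer in all cultures.
2. Fix 50 ml with 1% formaldehyde for 20 minutes, quench with 125 mM glycine and wash in cold PBS. Keep handling identical.
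3. Lyse with lysozyme and protease inhibitors, sonicate to 200 to 500 bp and clear by centrifugation. Save 5% as input.
4. Incubate the rest with antibody and protein A beads, including a no-antibody control. Wash, reverse the cross-links in all samples and inputs overnight at 65°C, and purify the DNA.
5. Run qPCR at each parS, a few kilobases either side and at a distant site.

Your number is percent input, which is 5 × 2^(input Ct minus ChIP Ct) for efficient primers and equal elution volumes. Multiply by 100/95 to allow for the input you removed. Compare three independent cultures per strain, grown on different days. A real ParA effect should disappear on complementation. Compare total ParB by western too, since even an in-frame deletion can alter downstream expression.

A lower peak can mean wider spreading, so to compare totals, sum background-subtracted ChIP-seq signal across each enriched region, ideally with a spike-in. Confirm any difference by imaging the fraction of fluorescent ParB in foci.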